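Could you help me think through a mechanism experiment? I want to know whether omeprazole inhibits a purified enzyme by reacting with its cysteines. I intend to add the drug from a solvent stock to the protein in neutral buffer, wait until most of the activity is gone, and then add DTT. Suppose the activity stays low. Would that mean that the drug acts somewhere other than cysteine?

No, a failed rescue would leave cysteine modification entirely possible. Your inference requires the drug to form a disulfide that DTT can cleave, as it does after acid activation in the stomach. Yet unacidified omeprazole blocks cysteines on purified Giardia triosephosphate isomerase C202A at neutral pH, and DTT restores neither thiols nor activity, probably because the link is not a disulfide. Your enzyme may or may not do the same, so look at its thiols directly.

First, prepare drug-treated and solvent-only protein, and take both through every manipulation. Express each result relative to its matching control.

Second, withdraw samples when roughly 75%, 50% and 20% of the activity remains. Give half of each 5 mM DTT and keep assaying both halves. Activity has to climb above its level at the time of addition to count as reversal. If it levels off, you have simply halted the reaction.

Third, and most important for your question, measure free thiols before and after a 15-minute treatment with 5 mM DTT. Pellet any precipitate and desalt thoroughly, since leftover DTT would read as recovered thiol. Assay the soluble protein with 1 mM Ellman's reagent in 5% SDS, read at 412 nm, and correct for protein concentration. A deficit against the control is evidence of cysteine modification, whether or not activity returns.

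Fourth, if activity stays down, repeat the reduction on folded and denatured portions. Recovery of thiols in both suggests that the adduct comes off and leaves a damaged enzyme. Recovery only in the denatured portion suggests a buried disulfide. No recovery in either supports some other bond, without telling you which.

If activity and thiols both come back, call the modification reversible. If thiols are lost and neither measure recovers, treat the protein as still modified and keep pursuing the cysteines.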